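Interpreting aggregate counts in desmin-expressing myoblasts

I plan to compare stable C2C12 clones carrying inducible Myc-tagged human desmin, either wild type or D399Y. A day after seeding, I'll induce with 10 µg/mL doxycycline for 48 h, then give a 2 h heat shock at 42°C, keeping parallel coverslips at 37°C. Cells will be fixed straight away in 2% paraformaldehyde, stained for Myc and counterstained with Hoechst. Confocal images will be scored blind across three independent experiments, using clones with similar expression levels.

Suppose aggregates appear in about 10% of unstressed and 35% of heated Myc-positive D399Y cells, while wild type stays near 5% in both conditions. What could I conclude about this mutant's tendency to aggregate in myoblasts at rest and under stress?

If this result misled you despite clean controls, the likeliest culprit would be something shared by every scored coverslip, such as doxycycline. At 10 µg/mL, roughly 20 µM, it can affect mitochondrial translation, and tetracyclines can interfere with the assembly of some amyloid proteins. Uninduced cells couldn't reveal this because they have no Myc-desmin to score. However, both genotypes and temperatures receive the same dose, so to create your pattern it would have to promote aggregation specifically in heated mutant cells. A modest shift in absolute percentages is plausible, but a selective 25-point rise is unlikely, and any suppression of aggregation would tend to make your result conservative.

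Another step you can't see in the final images is cell loss during heating and washing. If aggregate-free mutant cells detached preferentially, the percentage would rise without any new aggregates forming. Going from 10% to 35% that way would require losing about 80% of the aggregate-free cells while keeping all the others. Two hours at 42°C followed by immediate fixation is very unlikely to do that, and the coverslips would be obviously depleted.

You could therefore conclude that D399Y makes desmin prone to heat-induced aggregation in myoblasts, with about 3.5 times as many cells affected after a stress that leaves wild type unchanged. At rest, about 90% of mutant-expressing cells have no visible aggregates. The difference between 10% and 5% suggests a mild basal tendency, provided it holds across your experiments and clones. This describes tagged desmin expressed alongside the cells' own desmin and vimentin, and in that setting the mutation is largely tolerated at rest and unmasked by heat stress.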